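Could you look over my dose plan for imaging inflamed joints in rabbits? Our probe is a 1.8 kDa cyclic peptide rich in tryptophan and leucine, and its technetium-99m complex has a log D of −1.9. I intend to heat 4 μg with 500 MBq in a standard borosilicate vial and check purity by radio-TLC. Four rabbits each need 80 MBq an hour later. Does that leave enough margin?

Budget on withdrawing under 100 MBq, enough for one rabbit at best. At this mass, plain glass can keep over 80% of a peptide with hydrophobic residues, despite a negative log D. TLC sees only the liquid.

Switch to silanized vials and try about 15 μg. Evidence for the loss and remedy is limited, so measure decay-corrected withdrawn activity over starting activity in both vial types before booking animals. The extra peptide need not spoil imaging, since target uptake can peak at intermediate molar activity, but establish that range in your rabbits.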